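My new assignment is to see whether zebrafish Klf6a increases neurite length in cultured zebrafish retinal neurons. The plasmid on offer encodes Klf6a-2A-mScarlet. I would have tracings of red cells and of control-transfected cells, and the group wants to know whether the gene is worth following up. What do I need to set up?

I need an untagged version too. In rat cortical neurons, joining KLF6 to 2A-mCherry weakens its growth effect and can hide it altogether. The cause is unknown, and whether this carries over to fish is untested as far as I know, so I must check.

I'll run the linked plasmid, untagged Klf6a with a separate reporter, and an inert control together, matching backbone and total DNA. The linked plasmid stays only if it beats the control and equals the untagged gene with adequate precision. I won't reject Klf6a on the linked result alone.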